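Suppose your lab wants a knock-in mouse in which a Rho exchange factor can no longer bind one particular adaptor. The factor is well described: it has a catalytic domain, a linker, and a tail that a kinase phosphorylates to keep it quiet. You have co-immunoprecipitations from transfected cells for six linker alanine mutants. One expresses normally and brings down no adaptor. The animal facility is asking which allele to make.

Most people would order the mutant with the empty lane. But a linker substitution can increase phosphorylation of that distant tail and shut the protein down. You could spend a year breeding mice with an inhibited exchange factor, and then blame their phenotype on the adaptor.

Go back to the cells first. Change the tail's inhibitory residue to alanine, alone and in each of your six mutants. With the originals and wild type, you have fourteen constructs. Precipitate them side by side, blot for bait, adaptor and tail phosphorylation, and divide the last two by bait. Judge singles against wild type and doubles against the tail mutant, whose baseline may be higher.

Now, does your favourite show extra phosphate, and does it bind again once the tail cannot be phosphorylated? Then it probably works through regulation, and it is the wrong allele. You want one that fails on both backgrounds, folds properly and keeps a second partner. Measure downstream signalling separately, because binding cannot vouch for it. Then call the facility.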